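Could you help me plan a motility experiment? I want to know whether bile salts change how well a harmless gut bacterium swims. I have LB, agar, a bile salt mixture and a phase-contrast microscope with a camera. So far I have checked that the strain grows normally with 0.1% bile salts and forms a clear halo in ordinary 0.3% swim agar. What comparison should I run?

The usual approach compares halos in 0.3% agar with and without bile, but even 0.1% bile salts can soften that gel. Easier passage could mimic increased motility or conceal a decrease. The evidence is qualitative and gives no correction factor, so check your own mixture.

1. Pour bile plates with 3.0, 3.5, 4.0 and 4.5 g agar per litre. Before inoculating, find which best matches bile-free 0.3% agar by how far identical beads sink in a fixed time at assay temperature.
2. Assay that pair and neighbouring concentrations in both media, since pore structure may still differ. Plot expansion rate against firmness. A shared curve means softening could explain the difference.
3. Grow cells to mid-log phase with and without bile, wash gently, inoculate identical bile-free plates immediately and measure early. This removes the gel difference but may miss a response that fades after washing.
4. Film cells grown and kept in each broth, comparing speed and motile fraction. Give this the most weight, because exposure continues and no gel is involved.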